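How much goes missing when a biologist cuts something out? Trim a flexible loop from a DNA-copying enzyme at the customary boundaries, and activity can collapse. The loop looks essential, but the cut also takes one amino acid that grips DNA. Put that back, and activity returns.

Plant pathologists routinely trim the export signal from a fungal protein before asking whether an immune receptor recognises it. Removing an unusually long predicted signal can erase a real response, possibly by taking residues needed for stability or recognition. In both fields, a segment's label may understate its contents.

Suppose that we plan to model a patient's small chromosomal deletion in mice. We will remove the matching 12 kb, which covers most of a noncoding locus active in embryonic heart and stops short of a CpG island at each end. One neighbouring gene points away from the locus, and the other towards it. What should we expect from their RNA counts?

Here too, a segment known by one label is being removed whole, and any unlisted duties will go with it. The counterpart of the gripping amino acid is a signal that ends transcription. Without it, RNA from either island could travel onward. On a neighbour's own strand, that can inflate counts, and on the opposite strand it may lower expression. Either could pass for lost regulation, though the causal link is untested and no typical size is known.

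Deletions can erase such signals on both strands while leaving uncatalogued promoters intact, so even the gene pointing away is exposed. Before interpreting counts, plot heart RNA reads separately for each strand, across the locus and both neighbours, in normal and mutant embryos. Look for faint, mutant-only signal running from the deletion into either gene, and confirm with long reads that it is one continuous RNA.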